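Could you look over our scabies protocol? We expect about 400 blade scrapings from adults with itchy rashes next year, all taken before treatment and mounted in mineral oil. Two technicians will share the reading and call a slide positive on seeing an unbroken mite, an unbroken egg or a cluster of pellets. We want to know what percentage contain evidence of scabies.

If blades cut mites and hatching leaves shells, pieces are to be expected. Either way, roughly a third of scabies-bearing scrapings have fragments without an unbroken mite or egg, and your rule misses those lacking pellets.

Define mite and eggshell fragments now, and log them separately as positives. To see whether this adds anything for you, collect consecutive slides through 30 to 50 routine positives, then have your technicians reread each other's blind, negatives included. If both accept fragments on routine negatives, retain the categories and report both percentages. Otherwise keep your rule.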